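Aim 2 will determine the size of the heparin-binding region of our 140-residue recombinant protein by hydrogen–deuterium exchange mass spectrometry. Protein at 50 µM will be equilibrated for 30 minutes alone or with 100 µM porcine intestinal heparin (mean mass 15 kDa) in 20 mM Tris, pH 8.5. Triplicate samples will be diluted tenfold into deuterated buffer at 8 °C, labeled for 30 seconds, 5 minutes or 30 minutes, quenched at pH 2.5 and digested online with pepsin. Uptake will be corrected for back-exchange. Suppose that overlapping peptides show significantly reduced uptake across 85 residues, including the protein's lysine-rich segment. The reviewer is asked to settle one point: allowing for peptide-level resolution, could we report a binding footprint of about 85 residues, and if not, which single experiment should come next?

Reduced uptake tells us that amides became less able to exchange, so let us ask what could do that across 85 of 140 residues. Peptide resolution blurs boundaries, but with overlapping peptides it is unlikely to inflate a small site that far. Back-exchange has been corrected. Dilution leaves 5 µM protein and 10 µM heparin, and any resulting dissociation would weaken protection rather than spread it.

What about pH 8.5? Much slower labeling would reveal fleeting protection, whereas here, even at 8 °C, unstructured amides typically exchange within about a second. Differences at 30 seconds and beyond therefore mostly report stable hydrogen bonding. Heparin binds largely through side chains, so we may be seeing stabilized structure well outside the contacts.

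Chain length gives us another reason for doubt. At a typical 600 Da per disaccharide, our heparin has about 25 disaccharides, enough for several ordinary binding sites. The protected residues could therefore include interfaces between neighboring proteins and stray contacts along the chain. Mutating the lysines would not separate these from the true site, since losing binding would remove all the protection together.

We might hope that two chains per protein would keep the map clean, and no argument from these concentrations would warn us otherwise. Limited experimental evidence suggests, though, that equimolar or excess long heparin can spread protection over almost a whole protein, while about five proteins per chain can localize it. This is purely an observation, its cause is unsettled, and results differ between laboratories, so we must test whether the long chain is inflating our own map.

We should report only heparin-induced protection across about 85 residues. Next we should repeat the exchange with an octasaccharide, which offers little room for a second protein, at a concentration shown to saturate binding after dilution, with the original long heparin sample alongside. If protection contracts around a strongly protected core, we have a much tighter candidate site. If it stays broad, an extended surface and a coupled structural change both remain possible.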